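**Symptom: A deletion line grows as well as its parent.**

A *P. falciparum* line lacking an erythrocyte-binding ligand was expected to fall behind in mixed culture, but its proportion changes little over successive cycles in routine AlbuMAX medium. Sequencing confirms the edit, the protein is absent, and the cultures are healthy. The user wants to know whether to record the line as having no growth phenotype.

Run a 10% human serum competition alongside a fresh one in 0.5% AlbuMAX II. The supplement can change a ligand knockout's cost severalfold, enough to make a substantial defect look like noise.

Before mixing 1:1, passage each line separately in each medium for two cycles. Keep the base medium, red cells and handling identical. Sample replicate wells every cycle for seven or eight cycles, and compare the slopes of ln(knockout/parent) between media. Not every ligand will show a difference. If both slopes are flat, record no detectable cost in those two media.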